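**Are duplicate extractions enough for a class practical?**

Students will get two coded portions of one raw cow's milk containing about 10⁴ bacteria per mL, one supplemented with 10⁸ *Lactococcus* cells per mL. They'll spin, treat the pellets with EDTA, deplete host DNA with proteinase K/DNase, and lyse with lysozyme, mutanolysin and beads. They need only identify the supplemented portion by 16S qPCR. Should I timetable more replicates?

**Best answer**

Tough Gram-positive walls would worry most people, but your enzymes and beads cover that.

Trying to clear a matrix after it has been packed around the cells can sacrifice signal. Spinning milk first makes a casein clot, which probably hinders proteinase K, and Ct ends up about 1.6–2 cycles later than with EDTA added beforehand. That matters when comparing similar loads.

Your portions differ ten-thousandfold, though, which is roughly thirteen cycles. Even if only the supplemented portion suffered the loss, about eleven would remain, and the students would pick the same tube. Keep your procedure and timetable the duplicates.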